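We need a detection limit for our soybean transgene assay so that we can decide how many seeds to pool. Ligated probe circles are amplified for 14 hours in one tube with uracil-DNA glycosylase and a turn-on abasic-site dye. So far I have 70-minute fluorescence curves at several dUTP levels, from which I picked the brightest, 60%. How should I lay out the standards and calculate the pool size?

Recheck the 60% before making standards, because your pool size depends on it. High dUTP fractions are brightest for about the first 100 minutes, whereas long reactions tend to favor less than about 2%. Calibrating the early leader could sacrifice signal and commit you to needlessly small pools.

First, run a positive sample for all 14 hours at 0, 0.5, 1, 2, 10 and 60% dUTP, leaving the dUTP plus dTTP total unchanged. Subtract the dUTP-free curve and compare endpoints. Explore lower fractions if 0.5% leads, then replicate the winner and its neighbors. Expect something near 1%, but verify it, since the reversal has little validation across templates and dyes.

Next, use that mixture on replicate dilutions of transgenic seed flour in conventional flour, including conventional-only blanks, and read at 14 hours. Estimate the detection limit as 3.3 times the blank standard deviation divided by the low-range slope. A brighter mixture does not guarantee a lower limit, so those blanks matter.

Finally, choose N seeds so that 1/N comfortably exceeds the limit, expressed as a mass fraction, and confirm with pools containing one transgenic seed.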